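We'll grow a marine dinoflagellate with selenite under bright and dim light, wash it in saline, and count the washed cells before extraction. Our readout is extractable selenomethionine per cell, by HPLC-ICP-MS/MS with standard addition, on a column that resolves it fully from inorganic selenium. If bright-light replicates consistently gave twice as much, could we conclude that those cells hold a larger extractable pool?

Unequal cell losses would be most people's worry, but counting after washing covers that.

You are attributing a whole pellet's extract to the cells, which misleads when adjacent material adds to the signal being interpreted. That is how a chaperone touching a ribosome gets assigned to the protein chain emerging from it. In saline-washed algae, surface selenite inflates apparent internal selenite and depresses the organic percentage.

Your cells may well carry some. However, it elutes apart from selenomethionine, and your denominator is cell number, so it enters neither half of your ratio.

So yes, that result would support your conclusion. Keep the saline washes and report extractable selenomethionine per cell as planned.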